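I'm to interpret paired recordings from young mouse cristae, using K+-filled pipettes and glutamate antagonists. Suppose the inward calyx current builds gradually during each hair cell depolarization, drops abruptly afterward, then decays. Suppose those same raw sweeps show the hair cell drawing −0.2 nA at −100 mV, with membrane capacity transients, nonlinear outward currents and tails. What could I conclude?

An electrode beside a responding cell can sometimes stimulate it directly, so following the command doesn't itself prove transmission. An unsealed hair cell pipette can evoke convincing fast and slow calyx currents, probably by ejecting K+.

That requires a failed seal, though. Here 100 mV divided by 0.2 nA gives 500 MΩ, far above an open pipette's 10 MΩ or so. More decisively, an open tip has neither membrane capacitance nor voltage-gated currents, and these sweeps would show both. The calyx's unequal onset and offset agree, since artifactual jumps are symmetric.

I could take the result at face value, keep the sweeps, and report nonquantal transmission from an intact hair cell.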